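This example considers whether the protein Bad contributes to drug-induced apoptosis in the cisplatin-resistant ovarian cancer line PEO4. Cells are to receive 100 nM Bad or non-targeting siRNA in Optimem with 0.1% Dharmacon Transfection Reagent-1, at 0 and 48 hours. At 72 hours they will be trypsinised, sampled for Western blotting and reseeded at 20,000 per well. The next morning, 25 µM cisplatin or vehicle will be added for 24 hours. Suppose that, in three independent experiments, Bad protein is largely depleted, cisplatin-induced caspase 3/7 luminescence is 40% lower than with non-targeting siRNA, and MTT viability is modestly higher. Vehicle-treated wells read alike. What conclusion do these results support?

Two rounds of lipid transfection with 100 nM siRNA could stress PEO4 cells and alter their response to cisplatin. However, the non-targeting control receives the same reagent, RNA concentration and handling, so this burden is shared. To create a 40% difference, it would have to act substantially differently in the two arms. The matching vehicle readings give no sign of that, and reseeding equal numbers removes most of any earlier difference in growth or survival. Transfection may shift overall sensitivity, but is unlikely to explain the contrast.

Caspase luminescence also depends on cell number, so a lower signal might reflect fewer cells. That would require a substantial deficit in the Bad-depleted wells, whereas MTT is equal with vehicle and higher after cisplatin. The two assays therefore agree on protection. A smaller change in MTT is reasonable, because it reflects growth arrest and metabolism as well as death.

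The difference that does not cancel is the siRNA sequence. Off-target silencing is possible at 100 nM, and the blot cannot exclude it. It would, though, have to reduce cisplatin-induced apoptosis appreciably while leaving untreated cells apparently unchanged. Loss of Bad, an established antagonist of Bcl-2 and Bcl-xL, is the likelier explanation, and an independent siRNA or rescue would secure the attribution.

The results support the conclusion that Bad contributes to cisplatin-induced apoptosis in PEO4 cells at 25 µM over 24 hours, with depletion giving partial protection. They do not establish that Bad accounts for exactly 40% of the response or explains the line's resistance.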